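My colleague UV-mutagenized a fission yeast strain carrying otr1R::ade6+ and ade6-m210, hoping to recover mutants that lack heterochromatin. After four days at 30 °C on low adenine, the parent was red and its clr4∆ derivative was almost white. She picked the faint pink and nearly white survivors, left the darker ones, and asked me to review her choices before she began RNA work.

These colors arise because cells with a silent ade6+ reporter accumulate red pigment, while cells expressing it accumulate less. How pale complete heterochromatin loss looks depends on the endogenous ade6 allele. Picking the palest colonies goes wrong with ade6-DN/N, where clr4∆ remains distinctly pink and near-whites can be chaperone or transcription mutants.

Her strain carries ade6-m210, and her own clr4∆ control is almost white. The colonies she took are therefore the right ones, and she should go ahead.

The ordinary follow-up applies, since color separates mutant classes poorly in this background. She should restreak beside the controls and give lower priority to isolates that are very slow or temperature-sensitive on rich medium. RT-qPCR should then show raised reporter RNA and raised tlh or cenH RNA. Finally, H3K9me2 ChIP, normalized to act1, should fall to background at both dg and tlh.

Laboratories do not all report the same shades, so she should check the match again on the restreaks. I see no reason to repick.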